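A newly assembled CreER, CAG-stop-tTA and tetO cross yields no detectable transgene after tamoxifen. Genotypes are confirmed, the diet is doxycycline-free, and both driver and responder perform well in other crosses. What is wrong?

My best bet is the CAG-stop-tTA allele, the one component you haven't validated. A converter can fail outright in a new cross, even with a strong promoter and good reporter performance. Either its stop cassette isn't being excised or it makes too little tTA afterward. Run a PCR across the loxP sites and tTA RT-qPCR on induced target tissue, using sorted cells if the population is rare.

- Little or no excision suggests a resistant locus, since CreER that works on an easy reporter like Ai14 can fail elsewhere. Try fresh tamoxifen at 75 to 100 mg/kg daily for five days, include a known responsive mouse, and wait two to three weeks.
- Excision with little tTA RNA suggests silencing or weak CAG activity in those cells. More tamoxifen won't help, so change tTA lines.
- If both look good, check the strain record or sequence the insert. Generic genotyping primers may not distinguish tTA from rtTA, which needs doxycycline to switch on. If it really is tTA, check responder RNA, since tetO alleles left inactive until adulthood can become silenced, especially in neurons. Earlier induction may help.

If yours is ztTA with a neuronal driver, try ROSA-LNL-tTA, which can work where ztTA gives nothing. That may not hold for every responder, so confirm expression in a few induced triples before expanding.

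Meanwhile, cross the tTA and responder alleles to a constitutive Cre, or deliver AAV-Cre, to test the system without tamoxifen. If you don't need doxycycline control, a directly Cre-dependent transgene is the simplest fallback.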